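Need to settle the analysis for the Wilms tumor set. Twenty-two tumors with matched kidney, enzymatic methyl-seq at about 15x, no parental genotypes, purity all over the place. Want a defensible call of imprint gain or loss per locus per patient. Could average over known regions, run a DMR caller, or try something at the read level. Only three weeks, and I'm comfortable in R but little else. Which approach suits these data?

Average over known imprinted DMRs, comparing each tumor with its own kidney and allowing for purity. That fits three weeks in R. At 15x, single CpGs are noisy but regional averages are useful, whereas a DMR caller mainly answers a discovery question you aren't asking.

Use published human germline DMRs in the right build, trimmed to CpGs averaging roughly 35 to 65% across your kidneys. Load the counts with bsseq and sum them per region, requiring about ten covered CpGs. Neighboring CpGs share reads, so simple binomial intervals will be too narrow. As a starting rule, call a change when it exceeds both ten percentage points and three robust standard deviations of the kidneys at that locus.

Estimate purity independently of the imprinted loci, using copy number where informative and pathology otherwise. In a diploid region, complete gain or loss shifts methylation by half the purity, so a 40% pure tumor moves only 20 points. Report gain, loss, retained or indeterminate, reserving retained for samples pure enough to have shown a change. Below about 30% purity, many will be indeterminate.

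At 11p15, read the two control regions together. H19/IGF2 gain with normal KCNQ1OT1 indicates the classic epimutation, while H19 gain with KCNQ1OT1 loss suggests paternal uniparental disomy or a copy number change. Binned read depth, for example from QDNAseq, helps separate those. Also inspect each kidney against the others, because H19 gain can already be present in the adjacent tissue and hide in a paired difference.

Keep read-level analysis for ambiguous calls. It needs no parental genotypes, and IGV's bisulfite mode will show whether the methylated and unmethylated molecules are balanced, though it cannot remove normal contamination. I'd spend week one on regions and purity, week two on calls and copy number, and week three checking borderline cases, ideally with 11p15 MS-MLPA. Describe the results as methylation gain or loss, since biallelic expression would need RNA.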